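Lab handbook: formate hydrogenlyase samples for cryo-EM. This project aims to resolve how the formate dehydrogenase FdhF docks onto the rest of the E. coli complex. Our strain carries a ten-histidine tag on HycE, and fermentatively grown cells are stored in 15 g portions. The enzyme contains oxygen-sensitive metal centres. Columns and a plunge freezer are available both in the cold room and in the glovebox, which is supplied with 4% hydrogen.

1. Work in air from lysis through grid freezing. Glovebox preparations are highly active but lose almost all FdhF, possibly because hydrogen reduces the complex and weakens binding.
2. Sonicate one portion in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. FdhF retention tolerates this much reductant.
3. Remove debris at 4,000g for 15 minutes, then collect membranes at 100,000g for one hour.
4. Solubilise for one hour in 0.5% LMNG, and keep 0.005% thereafter to prevent aggregation.
5. Load and wash nickel resin with 50 mM imidazole to limit contaminants. Elute over about 70–300 mM.
6. Gel-filter without imidazole. Take the earlier main species, since the later lacks HycC and HycD.
7. Pool fractions where the 80 kDa band accompanies the Hyc subunits, and identify it by mass spectrometry. Peak symmetry cannot demonstrate FdhF.
8. Expect partial occupancy, and check yield before thawing more cells, because this advice rests on limited evidence.
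9. Describe the structure as air-exposed, since the [NiFe] region and membrane junction may be damaged.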